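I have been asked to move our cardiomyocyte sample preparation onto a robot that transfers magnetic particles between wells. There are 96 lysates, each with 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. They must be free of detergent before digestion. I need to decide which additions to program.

I will program SP3 with no neutralization step: mix in 40 µl of carboxylate beads at 50 µg/µl, add 400 µl of ethanol, shake five minutes, collect, and wash twice with 80% ethanol. Negative beads and SDS-coated protein sound like a poor match, but ethanol probably aggregates unfolded protein onto the surface anyway. I expect about 90% capture or better at pH 6.0, even for albumin, and the N-ethylmaleimide can stay. Since the robot is untested, I will check leftover binding liquid from a few wells on a gel.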